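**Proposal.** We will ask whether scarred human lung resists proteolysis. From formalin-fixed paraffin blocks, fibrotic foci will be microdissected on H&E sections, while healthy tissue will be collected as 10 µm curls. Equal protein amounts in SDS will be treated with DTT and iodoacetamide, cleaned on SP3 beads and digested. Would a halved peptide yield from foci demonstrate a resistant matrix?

**Review.** The groups differ in what accompanies their protein into the reactions. Small molecules in a crude sample can hold back a reaction and make the substrate look responsible. Plasma digested with the protease Alcalase, for example, seems inhibited by its own protein at high loading, but the effect disappears when small solutes are dialysed out.

Here only the foci carry stain. Any resulting loss would favour your hypothesis even if their matrix digested normally.

Reduction and alkylation in H&E lysate can cut peptide yield from brain by up to 80%, probably because of eosin, and prior clean-up returns it to near unstained levels. I suspect that lung is vulnerable too. Please stain both groups alike, bind their proteins in 70% acetonitrile, and complete two 70% ethanol washes and an acetonitrile wash before adding DTT or iodoacetamide. Pilot both orders on stained and unstained healthy lung from several donors, to see whether washing first equalises their yields.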